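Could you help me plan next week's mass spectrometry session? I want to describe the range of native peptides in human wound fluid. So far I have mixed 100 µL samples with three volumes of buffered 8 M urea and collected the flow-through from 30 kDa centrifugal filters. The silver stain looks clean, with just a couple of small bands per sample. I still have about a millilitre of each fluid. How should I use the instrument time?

First, make new filtrates with RapiGest at 0.05% or trifluoroacetic acid at 0.1% final concentration added to the urea mixture, allowing 30 minutes before spinning. Your clean lanes may reflect the poor recovery that urea gives by itself, and the spectrometer would inherit that loss.

Try both additives on one fluid, with a urea-only portion alongside. If the gel gains bands, your preparation was hiding peptides. Spend your first injections on those three filtrates, count unique peptides, and prepare the remaining fluids in the best buffer before describing their range.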